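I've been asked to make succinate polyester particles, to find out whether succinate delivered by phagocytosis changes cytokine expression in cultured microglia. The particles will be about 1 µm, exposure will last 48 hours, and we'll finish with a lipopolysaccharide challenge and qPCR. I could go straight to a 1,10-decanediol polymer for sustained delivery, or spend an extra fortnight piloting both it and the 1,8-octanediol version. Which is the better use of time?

We intend to credit any response to one monomer, while feeding the cells two. That is risky with any digestible carrier, because the supporting material is released along with the substance under study and may act on the same readout.

Here the support is the diol. If it pushes cytokines up, I'll report that succinate is inflammatory, and the claim will be plausible enough that nobody questions it.

I have a specific reason for suspicion. Among α-ketoglutarate polyesters, decanediol particles amplify inflammatory cytokines in stimulated macrophages and suppress osteoblast differentiation. Octanediol particles barely move those cytokines and promote differentiation. Diol toxicity is probably involved, though I can't assume the same ranking with another acid and another cell.

I'll take the fortnight, and select on tolerability rather than longevity. The α-ketoglutarate recipe, 1:1 at 120 °C under vacuum for 36 hours, is only a starting point for succinate, so I'll check molecular weights. Then I'll compare both polymers at matched size and succinate dose, beside untreated cells, each free diol and size-matched PLGA, measuring viability and cytokines with and without lipopolysaccharide. Clean diol-only wells won't suffice, since ingestion may concentrate the exposure. If the two polymers disagree, I'll measure their release rates before attributing anything to succinate.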